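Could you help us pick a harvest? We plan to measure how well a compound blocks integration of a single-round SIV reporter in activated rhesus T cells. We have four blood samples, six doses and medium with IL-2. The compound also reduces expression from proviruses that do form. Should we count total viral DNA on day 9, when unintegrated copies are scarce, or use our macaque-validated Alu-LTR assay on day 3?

Your cells would multiply for nine days while carrying something whose cost may depend on the dose. Given time, whichever cells are spared a cost make up more of a culture. Yeast editors meet this with CRISPR plasmids carrying two copies of one promoter: the biggest colonies are often unedited, probably because recombination has rid them of the cutting machinery.

Here the spared cells would be those that are uninfected or hold a silent provirus. Untreated cultures could lose copies per cell while treated ones keep theirs, and you would underrate the compound.

In dividing human primary T cells, those expressing even a single-round HIV reporter appear to be outgrown, and a week's wait can flatten or reverse a silencing drug's integration curve. For macaque cells that is only a suspicion, but it favours your second option. Run Alu-LTR qPCR around day 3, normalized to a single-copy gene, and fit the curve there. Repeat it on the same cultures around day 7, and divide late by early copies for each dose. Similar ratios would support a day 7 harvest in future. Ratios that rise with dose would mean staying with day 3.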